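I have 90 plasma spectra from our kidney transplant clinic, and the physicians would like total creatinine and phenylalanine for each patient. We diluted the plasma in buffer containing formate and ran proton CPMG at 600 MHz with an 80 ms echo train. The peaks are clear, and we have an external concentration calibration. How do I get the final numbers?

Most people would simply convert areas to concentrations, but CPMG suppresses protein-bound signal, so those can read up to a third low. Fast-exchange binding also widens each peak in step with its loss.

Run protein-free standards containing formate, matching buffer, temperature and apodization. For each patient and metabolite, fit one line's full width at half height in Hz. Subtract its width in the standard, then subtract formate's sample-minus-standard width difference to remove shimming effects. Estimate the total by multiplying the dilution-adjusted concentration by (0.9984 + 0.567 × the remaining width).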